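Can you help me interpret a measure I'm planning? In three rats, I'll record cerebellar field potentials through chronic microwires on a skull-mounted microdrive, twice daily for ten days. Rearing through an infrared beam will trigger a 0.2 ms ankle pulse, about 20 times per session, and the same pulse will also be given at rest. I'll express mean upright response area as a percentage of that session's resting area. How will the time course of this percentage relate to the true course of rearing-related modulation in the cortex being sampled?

A microwire records summed local synaptic currents, with a size that depends on its position and the surrounding tissue. Over ten days, settling or gliosis could change that size, and I would worry about mistaking this for learning if you were comparing raw areas. However, your upright and resting responses come from the same wire in the same session, so a slow change in gain scales both and cancels. If both halve, 60% remains 60%. To mislead you, drift would have to affect the two postures differently, which is unlikely within a session.

The percentage should therefore track the true course of rearing-related modulation, with some scatter from averaging about 20 trials.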